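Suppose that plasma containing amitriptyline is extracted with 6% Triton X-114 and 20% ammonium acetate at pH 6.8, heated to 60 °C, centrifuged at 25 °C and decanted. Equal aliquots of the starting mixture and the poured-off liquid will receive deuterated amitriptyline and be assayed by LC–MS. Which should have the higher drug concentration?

Ion suppression by salt is the familiar worry, but the deuterated standard compensates for it.

Decanting raises another, since everything retained tends to be counted as one material, whose amount is then overstated. Cellulose precipitated after a grafting reaction, for example, can trap loose polymer particles that pass for attached polymer. At this salt level, the surfactant can lie between two aqueous layers. The lower one survives decanting and inflates the extract's volume unless withdrawn by microsyringe.

That error, however, requires a measurement on what stays in the tube. This comparison uses the liquid poured off, whose concentration is the same however much remains behind. Decant and assay as planned. Expect the starting mixture to be more concentrated, because the surfactant takes up much of the drug.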